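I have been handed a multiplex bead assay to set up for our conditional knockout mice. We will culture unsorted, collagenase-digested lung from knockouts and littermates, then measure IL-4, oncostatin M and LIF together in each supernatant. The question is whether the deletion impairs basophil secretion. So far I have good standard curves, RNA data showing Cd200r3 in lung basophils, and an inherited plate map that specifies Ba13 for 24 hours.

I need the littermate cells to respond, or I cannot see a defect. Ba13 targets CD200R3, but at 1 µg/mL it can fail to trigger lung digests despite that RNA. Switching from ELISA to beads will not fix a failed stimulus. I will crosslink FcεRIα with MAR-1 instead, which should need no priming or enrichment.

My new map has one million cells per well in 200 µL of DMEM with serum. Every mouse gets MAR-1 at 1 µg/mL, isotype and medium alone in separate wells. Since one sample must serve all three analytes, I will take it at 3 hours. By 24 hours I would expect more background and no remaining LIF increase.

The evidence is slim and not every lab sees the same thing, so I will first try both antibodies on littermate cells, looking for IL-4 above isotype.

I also need basophil and mast cell counts for each genotype. MAR-1 binds some Fcγ receptors, so I will want depletion or purification before pinning any difference on basophils.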